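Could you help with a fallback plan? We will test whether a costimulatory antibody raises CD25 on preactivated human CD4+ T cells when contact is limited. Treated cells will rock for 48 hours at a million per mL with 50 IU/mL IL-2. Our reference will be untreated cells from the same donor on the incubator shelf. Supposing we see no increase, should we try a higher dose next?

Look first at what separates your sample from its reference: they differ in handling as well as treatment. When handling pushes a readout down and treatment pushes it up, a real response can appear to be nothing.

Your antibody may be lifting CD25 from a lower starting level than the shelf culture shows. You could then conclude that it is weak, or needs contact, when it is working.

Gentle rocking can itself reduce CD25 and ICAM-1 on activated CD4+ cells, even with IL-2 supplied, although they can still upregulate both. Disrupted clustering is one possible reason. Not all labs find a decrease, so look for it in your cells before changing the dose.

Divide each donor's activated cells four ways: untreated and treated, each both static and rocked. Match plates, volumes and densities. Measure both markers' intensity at the split and at 48 hours, and verify that rocking reduces clusters without harming viability. The untreated pair will tell you whether the baseline has dropped. Then calculate log2(treated/untreated) separately for rocked and static cultures, and compare those responses within donors.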